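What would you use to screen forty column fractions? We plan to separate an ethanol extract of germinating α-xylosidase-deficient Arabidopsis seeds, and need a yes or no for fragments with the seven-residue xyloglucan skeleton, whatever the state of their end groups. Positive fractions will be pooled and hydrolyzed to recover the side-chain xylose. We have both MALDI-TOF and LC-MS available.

MALDI's uneven quantitation is the usual objection, but you need only presence or absence. A subtler issue is that one peak can house two compounds, with the familiar one getting all the credit. In these seeds, m/z 1101 can be the heptasaccharide's potassium adduct or the sodium adduct of its oxidized form. Anyone measuring the unmodified sugar would overestimate it by assuming potassium, and would need negative-mode LC-MS/MS.

That ambiguity does harm only when the two identities lead to different decisions. For you they do not: the extra oxygen is on the reducing-end hexose, and both forms have the skeleton and side-chain xylose you want. Use ordinary positive-mode MALDI, spot each fraction, and pool those with a clear signal at 1085, 1101 or both.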